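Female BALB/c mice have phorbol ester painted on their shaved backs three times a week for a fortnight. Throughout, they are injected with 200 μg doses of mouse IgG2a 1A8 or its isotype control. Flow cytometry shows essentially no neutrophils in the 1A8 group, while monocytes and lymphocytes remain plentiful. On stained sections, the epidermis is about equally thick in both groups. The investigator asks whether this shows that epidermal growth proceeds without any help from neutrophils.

Epidermis responds to the combined signals of its infiltrate. Suppose depletion takes away a neutrophil contribution L, while additional monocytes supply a contribution G. The observed change is G − L. Equal thickness then fits two explanations: both terms are zero, or they cancel.

Cancellation is plausible because murinized 1A8 can cause monocytosis in blood and skin even as it removes every detectable neutrophil. The evidence is slim, and an effect of those monocytes on thickness is unproven. Each step below follows from needing to exclude G in these mice.

1. G is defined relative to ordinary inflammation, so every depleting antibody needs painted, isotype-matched controls.
2. Either term can vary over time. Bleed before treatment, 24 hours after each dose and just ahead of redosing, then collect a fixed area of skin.
3. Masked Ly6G would exaggerate depletion. Gate live CD45+ CD11b+ cells and take Ly6C-intermediate, Siglec-F-negative events as neutrophils, excluding CD115-positive events in blood. Monocytes are CD115-positive in blood and Ly6C-high in skin.
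4. With M monocytes among T leukocytes, losing a fraction f changes their share from M/T to M/[T(1−f)]. Losing half the leukocytes thus doubles the share without adding a cell. Use counts per microliter and per skin area.
5. Calculate depleted-to-control ratios with confidence intervals. Look for lasting neutrophil loss and monocyte intervals tight enough, given control variability, to exclude a material shift either way.
6. If monocytes rise, remove G experimentally. Rerun with rat 1A8, confirming that monocytes hold steady and that this less efficient antibody substantially lowers skin neutrophils. Otherwise, use genetically neutropenic mice, checked identically.

Unchanged thickness under both regimens argues that L is small. Thinner epidermis with only the rat antibody suggests that monocytes had compensated. Until the counts are known, the investigator cannot choose between these readings.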